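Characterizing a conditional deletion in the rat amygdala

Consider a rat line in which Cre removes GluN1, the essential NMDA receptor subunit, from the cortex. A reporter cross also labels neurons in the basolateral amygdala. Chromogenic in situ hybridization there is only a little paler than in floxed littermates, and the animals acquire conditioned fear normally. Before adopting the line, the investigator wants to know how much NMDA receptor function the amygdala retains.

Such sections arise from recombination that happens one cell at a time. Neurons that escape it still stain darkly, and color is not proportional to mRNA. They may also be enough to support conditioning. Slight pallor can therefore accompany loss of NMDA currents in roughly half the neurons, although that figure rests on limited mouse evidence. Reporter counts may overstate the loss, since labeling takes one recombination event and knockout takes two.

The remedy is to classify neurons individually. In slices from several mutants and floxed controls of testing age, record spontaneous excitatory currents near −77 mV, without magnesium and with 15 µM glycine and GABA receptor blockers. Apply 20 µM NBQX. A positive cell retains slow events that 50 µM D-AP5 then abolishes. A negative cell has clear, fast events beforehand and none afterward. Essentially every control cell should be positive.

Report the fraction lacking synaptic NMDA currents, the number of rats, and an exact binomial interval, allowing for clustering within animals. An average current cannot separate complete loss in some cells from partial loss in all.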